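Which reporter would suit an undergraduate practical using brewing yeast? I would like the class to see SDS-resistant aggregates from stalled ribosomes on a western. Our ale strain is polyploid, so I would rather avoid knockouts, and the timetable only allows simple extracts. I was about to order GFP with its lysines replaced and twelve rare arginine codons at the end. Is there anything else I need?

I would change the carrier. Losing lysines allows Rqc2 to add alanine-threonine tails, but lysine-free GFP accumulates poorly, and your design will probably show no aggregates in simple extracts. Use HA-tagged Protein A ZZ, which tolerates having all its lysines changed to arginine, and stall it with a downstream hammerhead ribozyme and no intervening stop. Check that stop-codon controls with and without lysines give similar bands. The evidence for this pairing is qualitative, so confirm a slow smear in your ale strain before class, using gently cleared lysate and blotting the stack.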